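An electrophysiologist would naturally assume that resting old and young brain slices equally makes a comparison fair. But their ability to weaken synapses emerges over hours, and more slowly in old tissue, perhaps because of resting calcium. Stimulate both early, and there is an age deficit that later largely vanishes.

Microbiologists meet something similar when searching for resistant E. coli around a spot of antibiotic. Two days is normally enough, but sulfonamide-resistant colonies grow so slowly under the drug that the plates need about a week. What I take from both is that one appointment, set by the fastest cases, cannot separate lateness from inability.

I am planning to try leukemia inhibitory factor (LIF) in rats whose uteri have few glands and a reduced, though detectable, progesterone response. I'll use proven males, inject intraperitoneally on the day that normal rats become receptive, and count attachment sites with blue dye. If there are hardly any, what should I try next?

My injection day comes from unimpaired animals, so a blank might only mean that I asked too soon. Progesterone priming would correspond to the slices' recovery, and LIF to the stimulation. I could abandon a rescue that works. Unlike the plates, these animals would need the treatment moved as well as the scoring.

In mice lacking uterine Sav1, blunted progesterone signaling postpones receptivity, and LIF restores attachment on day 5 after failing on day 4, counting the plug as day 1. I can only suspect this in rats. Before raising the dose, I'll follow progesterone targets such as Ihh over the normal receptive day and the next two. If they catch up, I'll inject then, with vehicle controls. If sites form but decidualize badly, I'll test longer priming by inducing diapause in mutants and controls: ovariectomy before implantation, several days of progesterone, then estradiol plus LIF, with doses worked out for rats.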